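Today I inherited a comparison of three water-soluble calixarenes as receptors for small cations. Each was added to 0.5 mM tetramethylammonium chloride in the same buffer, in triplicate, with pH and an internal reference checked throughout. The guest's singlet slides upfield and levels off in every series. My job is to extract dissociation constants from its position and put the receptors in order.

Does it matter which peak I follow? It would if the guest had several distinct protons. In weak binding, those can return different apparent constants, especially when some barely move, and the choice among them can reverse a ranking.

Tetramethylammonium, however, has twelve equivalent protons and one signal, and that same signal reports on all three receptors. There are no competing guest probes to reconcile, so the ordinary fit of one curve is right.

I will use δ = δ₀ + Δδmax·f. Because Kd may lie near the guest concentration, the bound fraction is f = [S − √(S² − 4PL)]/(2P), where P is total guest, L is total receptor, and S = P + L + Kd. The plateaus let me determine the limiting shifts.

After looking over the residuals, I will take confidence intervals from the triplicates and list the receptors from lowest Kd to highest. If the difference between two is within its uncertainty, I will call that pair unresolved. Then the table can go out.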